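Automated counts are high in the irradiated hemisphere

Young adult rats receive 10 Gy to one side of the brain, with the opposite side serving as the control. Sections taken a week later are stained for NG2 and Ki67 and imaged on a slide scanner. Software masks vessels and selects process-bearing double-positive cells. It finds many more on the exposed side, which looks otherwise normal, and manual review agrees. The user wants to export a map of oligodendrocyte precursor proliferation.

Possible cause: Part of the increase may be microglial. Expect this exposure to boost dividing microglia by a factor of about eight. They can be NG2+ and keep long processes without any overt lesion, so they pass both software filters. Human reviewers using the same cues make the same mistake.

Remedy: Add an Iba1 channel, since adjusting shape thresholds cannot reliably separate the populations. Have the software remove Iba1+ cells first and then map nonvascular NG2+/Ki67+/Iba1− cells as presumptive precursors. Map dividing Iba1+ cells separately.

Verification: Flat scans can merge touching cells. Reimage sample fields from both sides by confocal at about 0.5 µm per step, requiring label around each scored nucleus. The overlap has no standard value, so measure c, the proportion of NG2+/Ki67+ cells that are Iba1+, on each side. The corrected ratio is the original ratio × (1 − c_exposed)/(1 − c_control). Include age-matched shams, because the opposite hemisphere may also respond.

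If no tissue remains: Title the map "proliferating NG2+ cells" and state that it may include microglia as well as precursors.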